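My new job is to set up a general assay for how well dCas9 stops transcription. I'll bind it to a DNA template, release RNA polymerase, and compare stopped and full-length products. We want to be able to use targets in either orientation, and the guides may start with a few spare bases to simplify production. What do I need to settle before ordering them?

Read-through depends on which end of dCas9 the polymerase meets and on what hangs from the guide's 5′ end. The PAM-proximal side blocks almost completely, even with six unpaired bases attached. From the PAM-distal side, those same bases let more polymerase through. I can't assume that identical spacers will give identical blocks.

I'll use PAM-proximal targets wherever I have the choice. Elsewhere I'll leave the spare bases off, since I have no assurance that a shorter tail is harmless. A plain guide still passes about 40% from the distal side, or 70% with GreB. For a firmer stop, I'll put the reverse complement of its first six or seven bases on the 5′ end, which gives roughly 10% without GreB.

Both extension effects are known from purified E. coli polymerase at one Sp-dCas9 target, so I'll compare designs on our own templates with occupancy, timing and GreB matched. The first order will be unpadded guides, plus inverted-repeat versions for the distal targets that must hold.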